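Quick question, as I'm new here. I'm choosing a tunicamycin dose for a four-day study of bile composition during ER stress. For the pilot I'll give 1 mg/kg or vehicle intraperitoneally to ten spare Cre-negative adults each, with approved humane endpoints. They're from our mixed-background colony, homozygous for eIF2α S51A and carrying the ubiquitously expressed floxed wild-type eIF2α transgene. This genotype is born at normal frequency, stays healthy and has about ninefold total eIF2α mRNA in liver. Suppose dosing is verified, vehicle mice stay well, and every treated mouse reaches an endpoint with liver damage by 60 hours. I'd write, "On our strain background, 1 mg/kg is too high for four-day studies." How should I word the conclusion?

Verified dosing and healthy vehicle controls make a preparation error or the injection itself an unlikely explanation. Ten endpoints in ten animals is also too consistent to dismiss as chance, and liver damage fits tunicamycin toxicity. The dose is clearly too high for the mice tested. The remaining issue is whether they represent the strain background.

Cre-negative animals often serve as normal controls, but these are not wild type at the relevant pathway. Both endogenous eIF2α alleles encode a protein that cannot be phosphorylated at serine 51, so all phosphorylatable eIF2α comes from the transgene. Phosphorylation at that site by PERK slows translation and is a major defence against the ER stress that tunicamycin causes. Normal birth frequency and health establish rescue under resting conditions, without establishing rescue under a severe challenge.

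The ninefold mRNA level might suggest ample protection, but it measures neither protein nor the fraction of eIF2 complexes that can be phosphorylated. Mutant protein still competes for assembly, excess subunit could alter signalling, and transgene expression may be uneven among hepatocytes. Moreover, ordinary adult mice generally survive a single 1 mg/kg dose with transient liver injury, so uniform endpoints by 60 hours suggest unusual sensitivity. A mixed background could contribute, but every treated animal shares the engineered genotype, and the pilot cannot separate the two. Blaming the background could lead to an unnecessarily low dose for other mice in the colony.

Write: "In Cre-negative eIF2α S51A homozygotes carrying the floxed wild-type transgene, 1 mg/kg intraperitoneal tunicamycin brought all ten mice to humane endpoints by 60 hours and is too high for four-day studies in this genotype. Incomplete rescue may increase sensitivity; tolerance in wild-type mice of our background was not tested." The finding for this genotype is firm, while incomplete rescue is a plausible but unproven risk.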